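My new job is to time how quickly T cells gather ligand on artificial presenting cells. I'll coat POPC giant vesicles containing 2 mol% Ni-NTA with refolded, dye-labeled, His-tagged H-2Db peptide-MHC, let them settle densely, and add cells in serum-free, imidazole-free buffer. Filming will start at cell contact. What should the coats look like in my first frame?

I needn't fear serum or imidazole stripping the tags, since the buffer has neither. But I'm treating the starting state as blank, when coated surfaces will already have been touching. Tethered, aligned molecules can collect at such meetings, probably because faint mutual attractions become effective in numbers.

So my first frame may already contain patches. If a cell lands beside one, I'll score its response as impossibly fast.

Class I peptide-MHC prepared this way can join vesicles and pile up between them with no receptor around, though plenty of other anchored proteins stay uniform. I'll image this batch alone at my working load, beside CD58 alone. A background-subtracted contact intensity above the sum of the two free membranes will indicate self-binding. I'll also photograph each field before adding cells, and dilute the vesicles if I need even coats. At each cell contact, I'll divide by that one vesicle's free-membrane intensity, leaving out its junctions with other vesicles.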